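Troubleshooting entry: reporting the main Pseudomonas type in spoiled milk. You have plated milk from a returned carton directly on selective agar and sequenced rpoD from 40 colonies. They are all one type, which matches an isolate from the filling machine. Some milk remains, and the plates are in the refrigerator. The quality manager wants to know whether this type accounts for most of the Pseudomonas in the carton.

A type can grow well on a plate yet be missing from the colonies you pick. Your matches therefore show presence without establishing dominance or limiting other types, and further picking cannot correct such bias. Harvest the whole plate, including spreading growth. Extract DNA from this harvest and from the milk, then sequence rpoD amplicons deeply. Judge approximate abundance from the milk reads and culturability from the harvest. Evidence for this problem is thin and comes from poultry Campylobacter, so check whether either profile contains common types that your picks missed.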